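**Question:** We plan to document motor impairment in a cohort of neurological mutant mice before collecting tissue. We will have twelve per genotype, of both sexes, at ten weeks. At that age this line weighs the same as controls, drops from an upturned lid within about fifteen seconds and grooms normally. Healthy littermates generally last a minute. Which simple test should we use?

**Best answer:** Hang time is the natural candidate, though any score reachable by several means can hide the failure of one. On a grid, impaired mice sometimes equal controls, probably by staying still and securing themselves with hind paws and tail.

That concealment requires the substitute tactics to keep the animal up. Your mutants fall early, so whatever they try leaves the impairment in plain view.

Use the ordinary inverted cage-top test. Let each mouse grip the lid, turn it over above padding, and record time to fall, up to 60 seconds. Compare genotypes, treating completed minutes as censored. You don't need a harder task to document this deficit.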